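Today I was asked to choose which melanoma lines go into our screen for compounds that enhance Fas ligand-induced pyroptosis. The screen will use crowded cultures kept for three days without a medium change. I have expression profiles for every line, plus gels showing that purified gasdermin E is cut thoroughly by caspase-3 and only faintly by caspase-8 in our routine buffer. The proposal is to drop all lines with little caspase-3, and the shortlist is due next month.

Dropping those lines assumes that the gels reflect conditions inside our cells. Crowded, unfed cultures accumulate lactic acid, while our buffer is at pH 7.4. Caspase-8 cuts gasdermin E substantially better at 6.5 and seems to bypass caspase-3 when cells acidify, so I could discard responsive lines. This rests on little evidence, with no rate constants, so I need to check it.

I will start with pH, since a dose series would inherit the same blind spot. My buffer will contain 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT, adjusted at 37 °C to 7.4, 7.0 and 6.5. I must check that the protein stocks do not shift it.

Each pH gets 2 µM gasdermin E with and without 100 nM caspase-8, sampled at 0, 30 and 120 minutes. At 6.5, I will add an inhibitor tube and a D270A tube, both of which should lack the fragment. Running caspase-8 on Bid and caspase-3 on gasdermin E at both extremes tests specificity and makes twelve reactions.

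I will compare the fraction cleaved, f, on one gel. Well below Km, kcat/Km is roughly −ln(1 − f)/(E × t), for active enzyme concentration E and time t. If everything stays weak, I will try more enzyme or dimer-stabilizing salts.

Next I will measure intracellular pH under screening conditions and match the assay to it. Both caspases cut Asp270, so I need separate knockdowns. I will counter acidification with about 5 mM ammonium chloride and impose it with about 20 mM lactic acid alongside Fas ligand. Hydrochloric acid should mimic that effect, and sodium lactate should not. Acid can also promote upstream activation, so only the purified reactions isolate cleavage.

If our cells acidify and cleavage requires caspase-8 but not caspase-3, low caspase-3 is no reason for exclusion. If they stay neutral, the proposal stands. My shortlist will state the pH tested.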